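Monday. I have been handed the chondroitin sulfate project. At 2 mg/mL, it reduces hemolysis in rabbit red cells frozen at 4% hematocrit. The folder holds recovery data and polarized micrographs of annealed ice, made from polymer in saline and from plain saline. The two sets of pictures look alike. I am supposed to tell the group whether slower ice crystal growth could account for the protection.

I should measure the ice with red cells in it before answering. These pictures show only what the polymer does alone, and cells might change its behavior enough to reveal inhibition.

I need four groups: saline, polymer in saline, washed cells in saline, and polymer plus washed cells. The cells-only group is essential, because otherwise I could credit the polymer for cells simply obstructing the ice. I will keep the polymer at 2 mg/mL and match hematocrit within each comparison, covering our working 4% as well as 2% and 8%.

For each sample, I will drop 6 μL from about 1.5 m onto a slide at −78 °C and anneal it at −8 °C for 20 minutes. Averaging the ten largest crystals per field under polarized light gives G. I need at least three independent replicates.

The deciding comparison is G(polymer + cells)/G(cells) against G(polymer)/G(saline). If the first is clearly below both one and the second, inhibition depends on cells. I can test that through the interaction in a two-way analysis of variance on log G.

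To confirm, I will bring all four groups to 60% sucrose by weight, freeze 6 μL rapidly between slides, and photograph every two minutes for 50 minutes at −8 °C, watching for slower growth in the combination.

If only the combination works, I will report inhibition with cells that may contribute to protection, since smaller grains would not prove the cause of recovery. Polymer plus lysate would help check whether released contents are responsible. If the combination is inactive at 4%, the case against this mechanism becomes much stronger. That could well happen, as the evidence for cell-dependent inhibition is thin.

For today, I can say only that the polymer alone showed no detectable inhibition and that activity with cells is untested.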